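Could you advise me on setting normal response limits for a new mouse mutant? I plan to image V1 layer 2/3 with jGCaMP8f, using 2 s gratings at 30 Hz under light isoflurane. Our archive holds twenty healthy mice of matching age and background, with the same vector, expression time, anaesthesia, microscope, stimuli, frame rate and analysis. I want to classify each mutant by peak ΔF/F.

Most people would worry that isoflurane dampens responses, but both groups receive the same regimen.

Reusing an archive also raises the question of whether its numbers describe your kind of animal. A borrowed norm misleads when its source differs in something that determines the measurement. For example, jGCaMP8f gives roughly 0.4 times the grating peak of jGCaMP7f at these settings, despite stronger single-spike signals, probably because missed peaks and reduced build-up combine. A jGCaMP7f archive would make healthy animals look impaired.

Your archive uses the same vector, and therefore the same indicator, with matching stimuli and sampling. Those effects are already in its values. Go ahead as usual: calculate each control's 75th percentile of peak ΔF/F, derive limits from the twenty scores, and compare each mutant directly, without any conversion.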